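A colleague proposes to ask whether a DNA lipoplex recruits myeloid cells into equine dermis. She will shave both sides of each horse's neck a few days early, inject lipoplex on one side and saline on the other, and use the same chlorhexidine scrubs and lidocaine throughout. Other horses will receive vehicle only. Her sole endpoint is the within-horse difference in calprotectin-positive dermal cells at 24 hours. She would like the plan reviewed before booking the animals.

The preparation suits this question. Shaving combined with scrubbing does cause microscopic epidermal ulceration in horses, independently of injection, and she should expect to see some on both sides. That would be an obstacle if she wanted to show that the lipoplex spares the epidermis.

Her only endpoint, however, lies in the dermis, where treatment differences remain detectable after this preparation. Both sides receive the same handling, so the paired comparison already allows for it, whichever step injures the surface. A pilot of hair removal methods would cost additional biopsies without being needed for her answer.

She can use the normal counting procedure, taking five random fields from the papillary dermis and another five from the reticular dermis, then comparing lipoplex with saline layer by layer in each horse. Any difference is likely to be clearest in the deeper layer. A consistent surplus of positive cells is a response to the injected material, and her vehicle group will help to show the lipid's share.

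I recommend approving the plan and booking the horses.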